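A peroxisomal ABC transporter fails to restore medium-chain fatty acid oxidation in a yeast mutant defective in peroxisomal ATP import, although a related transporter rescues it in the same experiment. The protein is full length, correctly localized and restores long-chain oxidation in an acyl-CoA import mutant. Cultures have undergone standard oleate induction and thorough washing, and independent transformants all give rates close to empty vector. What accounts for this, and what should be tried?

Most likely oleate induction masks ATP uptake. Oleoyl-CoA formed inside cells appears to compete with ATP despite washing, hiding rescue by ABCD2 and ABCD3, while ABCD1, which prefers longer chains, still works.

1. Retest both transporters and empty vector after overnight growth on 2% ethanol without oleate or Tween 80 (an oleate ester), using a promoter active there, such as CTA1. Competition is unproven, so check that adding oleate back reduces rescue.
2. Delete FAA2, encoding the matrix synthetase, and retest any rescuer. Persistent rescue suggests a bypass by acyl-CoA import, while loss favors ATP supply, which a peroxisomal ATP sensor can check.
3. If ethanol doesn't help, compare C8, C10 and C12 for a chain-length preference. Also compare protein levels using the same tag, and try stronger expression if yours is lower.

If it stays negative on ethanol at matched expression, report a functional difference and map it with chimeras.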